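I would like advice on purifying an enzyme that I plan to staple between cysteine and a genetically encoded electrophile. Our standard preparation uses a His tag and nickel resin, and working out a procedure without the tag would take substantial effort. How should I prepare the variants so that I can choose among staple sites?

Keep the tag for now, but test the eluate. In stapled myoglobin, thin evidence shows that this route can produce oligomers that make good sites look bad, and your enzyme may or may not share the problem. Run each variant beside the unstapled parent on reducing and nonreducing SDS-PAGE, and check stapling by mass spectrometry. Use fully stapled monomer as it is. If higher bands vanish on reduction, they are disulfides, so adjust the redox conditions. If they persist, try ion exchange, then tag removal if necessary, before rejecting the site.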